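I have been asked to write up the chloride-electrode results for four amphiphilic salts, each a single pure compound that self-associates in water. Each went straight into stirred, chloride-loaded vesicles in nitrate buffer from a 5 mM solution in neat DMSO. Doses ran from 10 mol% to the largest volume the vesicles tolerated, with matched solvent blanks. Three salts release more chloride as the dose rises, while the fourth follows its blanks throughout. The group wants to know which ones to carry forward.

Is there a reason to distrust the fourth result? I would worry if the salt had been added in water. Self-associating amphiphiles can show no significant transport from a plain-water stock and still be active from DMSO, so an aqueous negative needs retesting. But these stocks were already in neat DMSO, and they went into the vesicles without passing through an aqueous dilution. The retest I would ask for is the experiment I already have.

The doses also reached the limit set by solvent leakage, so the salt has had a fair chance. I can read the traces as usual.

I will subtract the matched blanks, take efflux at 270 seconds, and fit the three responding salts to the Hill equation. Where the data support it, I will quote the dose giving 50% efflux. Those three go forward. The fourth goes into the table as showing no detectable transport up to the highest dose tested.

Evidence on solvent effects is mixed, so the legend will state the stock solvent and concentration, allowing anyone using another formulation to check it against ours.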